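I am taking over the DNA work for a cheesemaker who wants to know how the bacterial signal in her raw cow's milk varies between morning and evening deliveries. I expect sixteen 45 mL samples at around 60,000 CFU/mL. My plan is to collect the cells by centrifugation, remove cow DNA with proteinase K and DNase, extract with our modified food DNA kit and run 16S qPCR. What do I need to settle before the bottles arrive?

The choice that matters comes before the centrifuge. Casein sediments along with the bacteria, and my instinct would be to dissolve it afterwards with a quick, small dose of EDTA. In host-depleted raw cow's milk, though, that gives a weaker 16S signal. A larger dose added to the whole milk brings Ct down by nearly two cycles, which is well worth using ten times the EDTA.

EDTA binds the calcium that keeps casein micelles intact. Perhaps the gain comes from proteinase K meeting less casein in the pellet, although the extra dose and contact time could also explain it. Early addition works in either case.

Sixteen samples will take 48 mL of EDTA stock and 32 mL of TE. Morning and evening milk must get identical handling, since I am comparing them.

So each 45 mL sample gets 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE first. I will mix, spin at 13,000 × g for 20 minutes at 4 °C, remove the fat and carry the pellet into host depletion.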